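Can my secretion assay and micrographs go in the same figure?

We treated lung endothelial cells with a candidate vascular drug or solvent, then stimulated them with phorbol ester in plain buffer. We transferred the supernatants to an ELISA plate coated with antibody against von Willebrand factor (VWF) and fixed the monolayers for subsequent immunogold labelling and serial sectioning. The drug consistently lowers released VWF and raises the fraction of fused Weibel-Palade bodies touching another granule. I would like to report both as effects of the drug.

They can, and attributing both to the drug is reasonable.

Reduced release alongside extra granule contacts would worry me if the cells had been stimulated with anti-VWF antibody in their buffer. Antibody can snag emerging cargo and, together with a drug that slows expulsion, drive cumulative fusion that neither would cause alone. In your workflow, the capture antibody was on a separate plate and the immunogold reagents reached only fixed cells. Neither could affect secretion, so the solvent control is sufficient.

Plot released VWF in one panel and the contact fraction in the other, with one point per independent culture and matched samples connected. For each outcome, give the mean drug-minus-solvent difference and its confidence interval.

In the legend, say that the drug reduced VWF release and increased granule contacts, consistent with more cumulative fusion. The drug may itself hinder cargo exit or membrane retrieval, which would be a real effect of the compound. These two measurements do not establish that mechanism, so offer it as a possibility.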